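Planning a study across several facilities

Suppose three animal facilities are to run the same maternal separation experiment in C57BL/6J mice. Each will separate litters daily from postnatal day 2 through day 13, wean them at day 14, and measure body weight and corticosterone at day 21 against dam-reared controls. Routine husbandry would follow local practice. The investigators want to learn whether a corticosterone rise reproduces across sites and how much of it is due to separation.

Specify one weaning diet for all sites as part of the experimental treatment. Local practice may mean recovery gel in one building and moistened complete chow in another. Gel alone depresses weight and elevates day 21 corticosterone, while moistened chow leaves both close to control levels. A difference in feeding would therefore look like a failure to replicate.

Since this study requires a rise, feed DietGel Recovery alone from day 14. Use the reformulated product, which raises corticosterone in both sexes. A workable ration is one cup for up to four pups, or two for larger litters, replaced every two to three days. The pups will be underweight, so agree on suitable humane endpoints beforehand. Every site should match and report the product, formulation, amount, feeding window and access to chow, and the rise should be described as diet-dependent.

Whether daily separation contributes to this rise is not established. Each facility should therefore add unseparated litters weaned at day 14 onto the same gel. Credit separation only with the amount by which separated pups exceed that group.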